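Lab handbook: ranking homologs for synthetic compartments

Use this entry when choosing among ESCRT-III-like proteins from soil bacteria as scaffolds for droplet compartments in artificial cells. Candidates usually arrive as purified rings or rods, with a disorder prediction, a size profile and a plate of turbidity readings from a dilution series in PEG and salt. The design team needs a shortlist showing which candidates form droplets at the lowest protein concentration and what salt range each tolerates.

Control oligomeric state before ranking anything. Crowding can aggregate intact rings whose free subunits would condense, so the supplied plate may rank clumping instead.

1. Titrate each candidate with urea, measuring size by light scattering and structure by circular dichroism. Choose the lowest level that dissociates it and preserves the core, because excess urea weakens condensation. Some helicity normally disappears with disassembly. Stop if the core unfolds first or if condensation depends on oligomerization.

2. Add urea before crowder and salt, and retain it throughout, so that subunits are free when crowded and cannot reassemble.

3. Calculate the carryover. With premix volume fraction f, the second solution needs (final urea − f × premix urea)/(1 − f). Equal volumes of 64 µM protein in 4 M urea and of 2 M urea, 200 mM NaCl and 20% (w/v) PEG 8000 give 32 µM protein, 3 M urea, 100 mM NaCl and 10% PEG. Buffer both with 20 mM HEPES, pH 7.6. These amounts derive from one protein, so adjust them to your titration.

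4. Measure turbidity at 350 nm after five minutes at room temperature, and image by differential interference contrast at fifteen. Score from images, because rings, clumps and droplets all scatter.

5. Include protein in buffer, in urea, in PEG with salt, and in all three additives. Where possible, test an assembly-defective mutant without urea, since droplets there separate disassembly from denaturation.

6. Map protein against salt concentration and rank the droplet thresholds, preferably using mutants. Urea probably inflates thresholds, and values at different urea levels are not directly comparable.

7. Check fusion or photobleaching recovery before shortlisting, because round droplets can be partly gelled. Confirm finalists in the artificial cells themselves, where the mutant may be the more useful scaffold.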